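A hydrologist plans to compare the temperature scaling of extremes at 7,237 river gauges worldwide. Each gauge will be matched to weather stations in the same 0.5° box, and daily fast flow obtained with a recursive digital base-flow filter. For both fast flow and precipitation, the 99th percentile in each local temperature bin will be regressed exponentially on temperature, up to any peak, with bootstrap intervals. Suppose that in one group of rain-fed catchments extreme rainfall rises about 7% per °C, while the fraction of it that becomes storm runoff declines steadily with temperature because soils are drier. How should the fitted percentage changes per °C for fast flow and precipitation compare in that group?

The water is first counted as rain at a station, which samples only part of the catchment's storm. On landing, it can evaporate, refill soil, recharge groundwater or run off. Drier soils retain more, so extreme storm runoff is approximately extreme rainfall multiplied by a fraction that shrinks with warming. No snow store adds water later. Because logarithms turn that product into a sum, the runoff slope is the rainfall slope plus the negative slope of the fraction.

Runoff then travels to the gauge, losing some water to banks and spreading over several days. Routing and imperfect station matching weaken the link between rain and flow, but a constant proportional loss changes only the intercept. Warm storms that are briefer or more localised would tend to lower the flow slope further.

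Next, the filter assigns the slowly varying discharge to base flow, leaving some true storm runoff behind and admitting some groundwater. Could this choice create or hide the difference? It would have to retain a systematically different share of extreme runoff as temperature rises. As a rough illustration, cancelling a decline of 3% per °C over 15 °C would require that share to grow by more than half. Large, sharp peaks pass mostly into fast flow under ordinary filter settings, so such a drift is unlikely. Another filter could shift the estimate modestly, but should preserve the ordering.

Finally, binning keeps only the 99th percentiles, which need not come from the same storms, and the fit discards bins beyond any peak. Drying acts throughout the range, so it still depresses the retained flow values.

Fast flow should therefore scale below precipitation's roughly 7% per °C. A runoff fraction falling by a relative 3% per °C would give about 4% per °C, and a decline steeper than about 7% would make fast flow decrease with temperature.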